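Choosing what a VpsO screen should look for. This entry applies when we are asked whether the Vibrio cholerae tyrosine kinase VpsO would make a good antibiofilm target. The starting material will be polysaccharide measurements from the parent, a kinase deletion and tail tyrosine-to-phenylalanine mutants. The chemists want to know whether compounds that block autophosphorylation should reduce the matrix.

Most people would treat the low-output mutants as previews of an inhibitor. Yet in at least one strain, certain tail substitutions and kinase deletion lower polysaccharide, while catalytically dead VpsO raises it. Phosphorylation is inhibitory overall.

1. Keep every tyrosine, because phenylalanine can give the wrong direction.
2. Measure polysaccharide directly in the parent, dead kinase, phosphatase mutant and double mutant, to test both directions.
3. Blot for VpsO and phosphotyrosine, because abundance also changes and the double mutant must lose phosphorylation.

If the dead kinase raises output, reject catalytic inhibition as the screening goal.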